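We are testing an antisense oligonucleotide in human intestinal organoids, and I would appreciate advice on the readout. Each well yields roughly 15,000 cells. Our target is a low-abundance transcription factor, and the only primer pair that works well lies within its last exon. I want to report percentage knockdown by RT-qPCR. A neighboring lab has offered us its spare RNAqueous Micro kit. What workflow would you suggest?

Choose RNeasy Plus Micro, and confirm that the RNA is clean before calculating knockdown. Your primers also copy genomic DNA, which the oligonucleotide does not deplete, so carryover would make silencing look weaker than it is.

The offered kit includes DNase, but that treatment can leave enough DNA to matter, and repeating it does not guarantee removal. On samples this small, RNeasy's gDNA Eliminator column generally takes out nearly all of it. This advice comes from sparse zebrafish data and does not mean that columns always beat enzymes.

To check it in organoids, extract about five wells with the column and five without. Treat half of every eluate with a heat-labile DNase specific for double strands. Then test 2 ng by qPCR with no reverse transcription, using Alu primers and reference-gene primers that amplify genomic DNA. Alu's many copies reveal contamination below the gene assay's reach. Include no-template controls, since reagents often carry human DNA.

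Slight Alu signal above those controls is tolerable on its own. If the gene amplifies too, adopt the extra digest and retest.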